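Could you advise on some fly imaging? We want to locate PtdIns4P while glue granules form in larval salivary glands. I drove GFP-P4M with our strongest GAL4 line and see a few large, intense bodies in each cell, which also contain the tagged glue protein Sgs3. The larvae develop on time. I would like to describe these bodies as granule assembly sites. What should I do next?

Your strongest driver is paired with a very tight lipid binder, and the bodies contain cargo. In Toxoplasma, that combination can create clusters of undersized cargo vesicles without slowing growth. Flies need their own test, and timely development cannot provide it. Image Sgs3 in stage-matched glands lacking P4M, using identical settings. If the bodies appear only with P4M, call them probe-induced. Then reduce expression or try the weaker binder GOLPH3, and locate PtdIns4P only in the brightness range where Sgs3 looks as it does without a probe.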